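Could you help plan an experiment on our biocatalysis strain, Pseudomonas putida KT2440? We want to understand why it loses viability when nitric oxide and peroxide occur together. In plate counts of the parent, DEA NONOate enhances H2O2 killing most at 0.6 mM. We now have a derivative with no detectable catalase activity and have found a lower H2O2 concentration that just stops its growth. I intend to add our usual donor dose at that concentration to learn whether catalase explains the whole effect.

Your donor dose was chosen in cells that still had catalase to inhibit. It needs to come down along with the peroxide.

In E. coli K-12, high donor works best mainly because catalase takes a lot of nitric oxide (NO) to inhibit. A second route, in which blocked respiration promotes iron reduction and Fenton damage, saturates at about a twentieth of your dose. NO also protects, possibly by binding iron. Once catalase is gone, a high dose can therefore cancel the very sensitization you are looking for. That evidence comes from one background and medium at unphysiologically high peroxide, so this plan checks whether P. putida behaves similarly.

1. Find the lowest donor dose that stops oxygen consumption, matching your assay's pH and gas exchange. Give priority to the range from there to fivefold higher. Without an oxygen probe, begin at 0.06 mM.
2. Combine 0, 0.06, 0.15 and 0.6 mM donor, adjusted to that range, with 0, 0.5, 1 and 1.5 times your growth-stopping H2O2 concentration. Treat exponential cultures for a fixed time, initially 45 minutes, and count colonies.
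3. Using survival S relative to untreated cells, compute I = log10[S(both) / (S(donor) × S(H2O2))]. Values below zero show sensitization, and values above zero show protection.
4. Graph I against donor concentration without forcing a steady trend. Negative values at low doses that fade at 0.6 mM would mean your original design concealed another pathway.
5. If sensitization appears, test flavin reductase and NADH dehydrogenase deletions in your derivative. The E. coli model predicts that losing the relevant reductase will remove most low-dose sensitization, while losing the dehydrogenases will increase peroxide sensitivity and leave NO protective.

Treat catalase as the only detectable target only if none of the combinations sensitizes.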